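When you compare cell growth on preformed thiol–acrylate hydrogels of varying cationic charge, how you treat the cured gels can decide the result. On gels that are only rinsed, glioblastoma cells in serum colonize highly charged surfaces well, and neutral or weakly charged ones poorly. After dialysis followed by ethanol disinfection, neutral gels carry about as many live cells at a week as highly charged ones. Casting, rinsing and seeding, even with purified prepolymers, therefore makes charge look necessary, although treated gels don't need it.

The cause is unknown. The treatment may remove unbound polymer or solvent, or it may change the gel itself.

Use dialysis and ethanol together, since neither is established to work alone. Expect roughly tenfold more live cells at a week on neutral gels, a somewhat smaller gain on weakly charged ones, and none on highly charged ones.

1. Cast the gels from sterile ingredients, and split every formulation, including the neutral one, into rinse-only and treated groups.
2. Dialyze the treated group's cured gels in water for several days, then soak them in 70% ethanol for 1 hour. These conditions work, but the minimum times aren't established.
3. Wash all gels three times in PBS and equilibrate them in medium for 1 hour at 37°C.
4. Seed both groups in the same run, alongside plastic controls, and count live and dead cells at days 3 and 7.
5. Compare the gap between charged and neutral gels in each group, and look at cell shape too.

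Recovery is incomplete. Counts at a week stay below those on plastic, and cells on weakly charged gels spread at first but are mostly round by then. Highly charged gels also carry more dead cells after treatment, at similar live counts.

This holds for one glioblastoma line growing in 10% serum on one family of PEG diacrylate-crosslinked gels. Highly charged here means 0.91 µmol of quaternary amine per mg of gel, and weakly charged means 0.06–0.23. Other cells, other gel chemistries and serum-free culture are open cases, so run the comparison there too. The treatment cannot be used on gels containing encapsulated cells.

If neutral gels catch up, your cells don't need the charge to colonize treated gels, and you should treat all gels before comparing formulations. If the gap remains, report that it survives this treatment, which doesn't prove the gels free of residues. Without the comparison, claim a charge effect only for the gels as prepared.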